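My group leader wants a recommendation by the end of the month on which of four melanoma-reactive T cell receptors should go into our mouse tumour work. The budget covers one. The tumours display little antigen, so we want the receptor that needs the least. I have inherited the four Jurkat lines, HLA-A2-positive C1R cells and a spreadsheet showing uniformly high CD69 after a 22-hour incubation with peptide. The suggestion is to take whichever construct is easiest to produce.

Choosing on convenience assumes that the four are equally sensitive, and the spreadsheet cannot establish that. By 22 hours, CD69 may have reached its upper limit in every line, with the slower ones simply getting there later. I could spend the whole budget on a receptor that needs something like tenfold more peptide for an early response. My recommendation should rest on a reading at about 4 hours.

1. I will make sure that CD3 expression, and tetramer binding relative to it, are comparable across the candidates.
2. I will try harvests at 2, 4, 6 and 20 hours. Support for four is modest, so I need to see that the best line has left background without yet levelling off. The last harvest will also show whether the inherited tie comes from catching up.
3. I will pulse C1R cells with serial peptide dilutions and plate triplicates of 50,000 with 100,000 Jurkat cells.
4. I will run vehicle, receptor-negative Jurkat and plate-bound anti-CD3 controls, ending them with the cocultures at the selected early time. Leaving anti-CD3 on overnight could disguise a poor host line and make me reject a good receptor.
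5. After staining for viability, CD20, CD3 and CD69, I will exclude dead cells and CD20-positive presenters, then measure both how many cells express CD69 and how strongly.
6. For each candidate, I will divide the dose needed for a common response level by the dose the best candidate needs.

If the anti-CD3 responses are alike, I will nominate the receptor with the lowest dose requirement. If the leaders remain tied, an earlier sample or CD3ζ phosphorylation comes before any appeal to ease of production.

My memo must also say that this ranks early signalling in Jurkat cells. Primary cells and slower outcomes such as killing need separate time courses before we commit the animals.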